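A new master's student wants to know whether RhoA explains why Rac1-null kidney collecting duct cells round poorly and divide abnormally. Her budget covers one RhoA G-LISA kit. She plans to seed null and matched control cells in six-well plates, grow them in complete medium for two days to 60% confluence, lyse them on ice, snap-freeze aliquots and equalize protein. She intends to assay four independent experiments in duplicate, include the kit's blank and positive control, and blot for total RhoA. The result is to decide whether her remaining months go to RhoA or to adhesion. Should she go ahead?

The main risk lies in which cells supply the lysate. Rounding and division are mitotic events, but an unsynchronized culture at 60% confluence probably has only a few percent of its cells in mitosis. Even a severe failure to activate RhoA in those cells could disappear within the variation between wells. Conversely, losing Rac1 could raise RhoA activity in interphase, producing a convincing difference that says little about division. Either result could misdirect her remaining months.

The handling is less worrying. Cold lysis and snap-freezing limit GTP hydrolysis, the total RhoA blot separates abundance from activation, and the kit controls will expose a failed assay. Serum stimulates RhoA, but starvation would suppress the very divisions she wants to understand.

Enrichment would address the dilution, but she first needs to ask when the cause would have to act. Rounding begins as cells enter mitosis, so the fault could lie in G2, before anything looks wrong. Cells held in mitosis for hours have passed that point, and a line that divides badly may also survive the arrest badly. She cannot know the relevant phase beforehand, but she should not reject RhoA without sampling the approach to division.

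She should go ahead with three conditions per genotype: asynchronous cells, a double thymidine block for G1/S, and RO-3306 arrest for G2. Four experiments in duplicate take 48 sample wells, which fit one 96-well kit. She should first confirm comparable enrichment by DNA content, and lyse the G2 cells at the end of the block, since the lines might enter mitosis at different speeds after release. A reproducible difference within either phase would justify pursuing RhoA, even if the asynchronous lysates look identical.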